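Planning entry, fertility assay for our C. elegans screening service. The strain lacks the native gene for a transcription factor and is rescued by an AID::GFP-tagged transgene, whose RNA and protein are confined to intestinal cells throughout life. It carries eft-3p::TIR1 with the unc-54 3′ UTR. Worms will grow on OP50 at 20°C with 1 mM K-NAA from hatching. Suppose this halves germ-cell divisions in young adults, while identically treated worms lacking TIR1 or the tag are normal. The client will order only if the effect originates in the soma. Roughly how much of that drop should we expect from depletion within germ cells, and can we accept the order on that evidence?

A fall in germ-cell divisions does not itself locate the defect, because the germline responds strongly to nutrition and signals from other tissues. For depletion within germ cells to contribute, those cells must contain both functional TIR1 and the tagged factor.

The driver alone would be an imperfect argument. Although eft-3p::TIR1 with the unc-54 3′ UTR is used for somatic depletion, that description does not guarantee zero germline activity. Here, however, any leak would find nothing to degrade. The native gene is absent, and the rescuing RNA and protein are confined to the intestine throughout life. That also excludes an early germline pool or protein imported from the gut. Any germline consequence of lacking the native gene is already present in the normal controls.

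The strongest remaining rival is an effect of the treatment unrelated to this factor. K-NAA might act directly on the worms or alter their bacterial food, but treated animals lacking TIR1 are normal. Activated TIR1 might degrade an unintended protein, including one in germ cells, but treated animals lacking the tag are also normal. Those lacking TIR1 further show that the tagged protein supports normal divisions. The phenotype therefore requires the complete degradation system, whose target is intestinal.

Exposure from hatching leaves the route open. Intestinal depletion could impair nutrient supply, slow development or alter a signal to the gonad, and each could reduce divisions in young adults. These distinctions would matter for a claim of direct adult signalling, but all begin in the soma, which is the client's only condition.

Expect essentially none of the drop to come from depletion within germ cells, and accept the order. Given the stated confinement of the factor and the normal controls, I am highly confident that the effect originates in the intestine. No additional experiment is required.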